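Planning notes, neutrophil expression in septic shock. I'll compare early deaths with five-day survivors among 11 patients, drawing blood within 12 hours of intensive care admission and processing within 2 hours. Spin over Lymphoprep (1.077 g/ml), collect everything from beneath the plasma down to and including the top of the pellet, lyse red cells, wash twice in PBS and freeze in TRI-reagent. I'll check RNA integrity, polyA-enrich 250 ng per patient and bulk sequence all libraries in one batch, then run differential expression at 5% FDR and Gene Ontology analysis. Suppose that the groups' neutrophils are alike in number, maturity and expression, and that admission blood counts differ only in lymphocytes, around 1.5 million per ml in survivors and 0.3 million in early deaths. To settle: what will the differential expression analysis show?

The RNA sequenced depends on which layers are harvested. On Lymphoprep, lymphocytes and monocytes band just beneath the plasma, while most neutrophils settle onto the red cells. Collecting that whole span recombines them. Red cell lysis and washing retain the lymphocytes, so the extract represents essentially all leukocytes.

Lymphocytes could be ignored if their RNA contribution were tiny, but each holds roughly ten times as much as a neutrophil. Assuming 10 million neutrophils per ml and leaving monocytes aside, lymphocytes would supply roughly 60% of the RNA in survivors and 23% in early deaths. PolyA enrichment retains both sources, and integrity checks cannot distinguish them. Lymphocyte transcripts would then differ about 2.5- to fivefold, depending on normalisation, while the neutrophil share of reads could be nearly doubled in early deaths.

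The analysis will therefore probably show many lymphocyte genes, such as CD3D, IL7R and LCK, as lower in early deaths, with Gene Ontology enrichment for T cell activation and adaptive immunity. Neutrophil genes may appear modestly higher. Both patterns would reflect cell composition despite identical neutrophils. Neutrophils should instead be purified by immunomagnetic negative selection from whole blood, which retains low-density cells, with purity checked by flow cytometry.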